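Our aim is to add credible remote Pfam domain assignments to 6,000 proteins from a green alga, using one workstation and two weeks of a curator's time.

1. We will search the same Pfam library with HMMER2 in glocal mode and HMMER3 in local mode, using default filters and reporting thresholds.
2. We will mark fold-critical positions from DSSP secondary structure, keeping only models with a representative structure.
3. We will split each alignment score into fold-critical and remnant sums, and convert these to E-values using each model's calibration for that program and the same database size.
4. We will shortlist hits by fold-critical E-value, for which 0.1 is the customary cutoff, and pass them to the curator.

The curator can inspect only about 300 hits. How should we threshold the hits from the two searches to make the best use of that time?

Both searches end in a number called an E-value, so it is tempting to pool the hits and cut at 0.1. I need to check whether that number means the same thing in each. The library, structural annotation and database size are shared, so I see no mismatch there. Requiring a structure narrows coverage equally for both.

The alignments concern me more. HMMER2 in glocal mode must account for the whole model, so its fold-critical sum includes penalties from core positions that match badly or are missing. HMMER3 can trim those away and keep the best stretch. Its hits have also survived fast filters that discard most weak matches, whereas HMMER2 scores everything. A short, convincing helix might therefore do well in one search, while a complete but divergent domain appears only in the other.

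Does each program's calibration repair this? I don't think so. It describes total scores on random sequences under that program's scoring system, and was never fitted to a subset of positions taken from already selected alignments. I expect fold-critical E-values to rank hits usefully within a search, but I am fairly sure that 0.1 will imply different error rates in the two. Since trimming and filtering can pull in opposite directions, I would not guess a correction factor.

Requiring agreement would avoid that guess, but would discard the remote hits that justify running HMMER2. Giving each program 150 places would be arbitrary. The error rates need measuring, and a few thousand proteins of known structure should take no more computing than the algal search itself. They also make better negatives than shuffled sequences, which lose the helical and repeat patterns behind many false matches.

I would therefore set a separate cutoff for each program. Run those proteins through both unchanged pipelines, counting matches within a superfamily as true and matches to clearly unrelated folds as false. Choose cutoffs that give the same proportion of false hits among remote matches, then tighten or relax that shared proportion until about 300 algal candidates remain. Before counting, remove already annotated domains and merge overlapping hits from the same clan, so that each inspection could add a new assignment.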